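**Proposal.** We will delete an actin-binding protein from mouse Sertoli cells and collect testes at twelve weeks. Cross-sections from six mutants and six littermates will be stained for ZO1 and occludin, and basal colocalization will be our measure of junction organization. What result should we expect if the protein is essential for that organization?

**Review.** This measure lets location speak for assembly. Components can reach the right place and still fail there, so such measures flatter defective samples. An adhesion protein engineered to resist cleavage, for instance, can be normally located and paired in mice that resemble animals lacking it entirely.

Your mutants could likewise look normal, and you would wrongly call the protein dispensable. Sertoli junctions form a mesh parallel to the tubule wall. Sections catch only its edge, where ZO1 and occludin can still coincide despite severe fragmentation.

Please judge continuity from whole-mount tubules instead. Stain for ZO1 overnight at 4°C, and project confocal stacks of the near wall from several regions per mouse. Gross disruption should appear as disconnected fragments, against continuous borders in littermates. From sections, claim only basal position.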